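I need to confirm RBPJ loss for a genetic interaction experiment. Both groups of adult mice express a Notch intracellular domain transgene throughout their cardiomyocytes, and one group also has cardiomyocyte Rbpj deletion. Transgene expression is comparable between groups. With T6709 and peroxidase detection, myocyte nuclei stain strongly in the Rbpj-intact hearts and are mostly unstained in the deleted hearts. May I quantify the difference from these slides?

Go ahead with your counts. T6709 can falsely suggest deletion where Notch activity is low, as in ordinary resting myocardium, and that setting needs a total-RBPJ antibody such as D10A4. Your transgene activates Notch in both groups, however, and the intact hearts stain strongly, so missing signal is informative.

Score myocyte nuclei blind and estimate loss as 1 − (positive fraction in deleted hearts ÷ positive fraction in intact hearts). Since the clone's performance varies between laboratories, verify strong staining in an intact transgenic heart in each batch.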